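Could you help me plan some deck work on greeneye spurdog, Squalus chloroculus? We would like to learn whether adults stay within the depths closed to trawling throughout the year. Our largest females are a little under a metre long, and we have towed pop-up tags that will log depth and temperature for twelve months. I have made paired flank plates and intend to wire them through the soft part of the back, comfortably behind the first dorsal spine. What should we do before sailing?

Change the plate position so that the leading wire goes through the cartilage at the base of that spine. In common spurdog, wires set farther back in muscle alone can migrate out after six to seven months, which would cost you nearly half your year.

1. Ashore, dissect a carcass as large as your intended animals. Locate the cartilage and check its distance from the backbone, as no standard depth exists.
2. On deck, seat the plates on 3 mm silicone pads below the fin, with their leading holes over the spine's base.
3. Drive a hollow needle across through the cartilage where the spine originates. Feel for added resistance, and keep off the hard spine and backbone.
4. Run the second needle parallel through muscle at the rear holes, thread 0.8 mm stainless wires and fasten the plates.
5. Leave just enough 1 mm braided nylon for the tag to clear the fin.

The evidence is modest and does not cover your species or smaller sharks, so treat this as a pilot. Check recaptures for shifted wires, and suspect pull-through whenever a tag surfaces early with its whole mount.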